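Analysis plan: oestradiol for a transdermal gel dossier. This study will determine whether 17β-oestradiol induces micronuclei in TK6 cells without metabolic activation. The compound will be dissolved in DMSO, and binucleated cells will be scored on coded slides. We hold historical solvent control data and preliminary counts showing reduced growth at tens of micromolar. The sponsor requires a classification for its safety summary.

No negative classification will be issued without a 48-hour exposure. Treatment ending at about 24 hours can miss oestradiol even with sufficient cytotoxicity and a recovery period. Delayed cells may need to reach mitosis with the hormone present, although that explanation is unproven.

1. Cells will be seeded at 100,000/mL one day before dosing. Three arms will run concurrently, each with time-matched controls. Exposure will end at 4, 23 or 48 hours, with harvest at 27, 46 or 71 hours respectively. The shortest arm covers responses to brief, high concentrations.

2. At the end of exposure, cells will be washed and given 4.5 µg/mL cytochalasin B for recovery only. Density will stay below one million cells/mL, with dilutions recorded, since the 71-hour controls can overgrow.

3. Parallel cultures without cytochalasin B will provide toxicity data. Population doublings are log2(final count/initial count), corrected for dilution. Relative population doubling is 100 × treated doublings/control doublings.

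4. Each arm's highest concentration will target about 50% relative population doubling. Both longer arms will start with closely spaced concentrations up to about 75 µM, as a second day of oestradiol should add little toxicity.

5. A positive requires a significant, concentration-related increase beyond historical control limits at acceptable toxicity, assessed across three independent experiments. An increase found only after 48 hours qualifies and will be reported with that duration. A negative without activation requires all three arms to be valid and negative.

6. Any negative will be checked against cell cycle profiles or p21 expression in samples taken at washout. Marked arrest will prompt review of the schedule, but will not count as genotoxicity.

The dossier will justify exceeding the standard 1.5–2 cell cycles of exposure. It will also state that the supporting evidence is limited and that 48 hours is not an established optimum.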